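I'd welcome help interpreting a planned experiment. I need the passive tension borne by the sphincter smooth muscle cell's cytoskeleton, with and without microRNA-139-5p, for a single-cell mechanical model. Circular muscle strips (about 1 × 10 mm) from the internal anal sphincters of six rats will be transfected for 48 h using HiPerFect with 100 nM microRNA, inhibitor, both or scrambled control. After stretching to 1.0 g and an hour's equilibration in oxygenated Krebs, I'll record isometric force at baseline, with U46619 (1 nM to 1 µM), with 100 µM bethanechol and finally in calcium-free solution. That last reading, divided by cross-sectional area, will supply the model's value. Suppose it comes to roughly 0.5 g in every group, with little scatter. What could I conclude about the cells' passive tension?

Calcium-free solution removes active tone, leaving the force carried by everything stretched in the strip: collagen, elastin, muscle cells and other cells. In intact smooth muscle, the matrix generally bears much of that load, while relaxed cells are comparatively soft. The remaining force also depends on the stretch you imposed. Because you set every strip to 1.0 g, stiffer strips were simply stretched less, and similar final readings could follow from similar relaxation of that preload.

You could therefore conclude very little about the cells' passive tension. Dividing 0.5 g (about 4.9 mN) by area gives whole-tissue stress at that preload, and assigning it to the cytoskeleton would probably overestimate your parameter substantially. Nor would agreement between groups show that the microRNA has no effect, since the matrix and the loading procedure could hide a sizeable cellular change.

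For the model, measure force against length in isolated, transfected cells in calcium-free solution, using calibrated microneedles or a microforce transducer. Keep the strips for basal tone and agonist responses.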